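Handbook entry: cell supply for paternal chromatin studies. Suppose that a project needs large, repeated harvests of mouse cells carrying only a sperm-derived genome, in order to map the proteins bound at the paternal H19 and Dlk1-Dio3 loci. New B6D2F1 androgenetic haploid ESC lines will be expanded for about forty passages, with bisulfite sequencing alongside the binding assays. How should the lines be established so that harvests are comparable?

Methylation readings from these cells depend on their culture history. In serum a2i/LIF, the H19 and IG differentially methylated regions start well methylated and gradually lose the mark, so late harvests misrepresent the paternal state.

1. Keep feeders and a2i/LIF (1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF) throughout, because the protection below is established under those conditions.
2. Plate zona-free blastocysts in DMEM with 15% fetal bovine serum, nucleosides, glutamine, nonessential amino acids and β-mercaptoethanol. Outgrowths begun in N2B27 cannot be passaged.
3. Move permanently, after one or two passages, to serum-free N2B27: DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. This preserves both marks to about passage 60. Change everything, as the responsible ingredient is unsettled.
4. Sort haploids regularly, since cultures turn diploid.
5. Sequence both regions early, freeze a stock, and repeat about every ten passages and after cloning or editing. Global methylation can conceal imprint loss.
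6. Harvest from cultures that pass, and restart from the stock if either mark falls.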